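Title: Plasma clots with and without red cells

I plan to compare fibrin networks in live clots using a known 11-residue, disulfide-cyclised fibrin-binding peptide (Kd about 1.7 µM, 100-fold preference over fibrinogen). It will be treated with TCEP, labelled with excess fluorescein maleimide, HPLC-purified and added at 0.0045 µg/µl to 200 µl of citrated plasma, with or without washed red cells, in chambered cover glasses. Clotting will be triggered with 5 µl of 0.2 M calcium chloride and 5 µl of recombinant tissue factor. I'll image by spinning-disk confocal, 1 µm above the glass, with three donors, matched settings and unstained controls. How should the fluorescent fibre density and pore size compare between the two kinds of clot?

With a working probe, you might expect red cells to interrupt the mesh, giving fewer fibres per field and larger gaps. Your peptide concentration, roughly 2 µM, would be reasonable for the stated Kd.

However, that Kd belongs to the cyclic peptide. The disulfide holds it in its binding conformation, and TCEP opens that bond. Excess maleimide then permanently caps both cysteines, so the ring cannot close again. HPLC will simply purify a linear, doubly labelled peptide that should have lost most of its affinity for fibrin.

Both samples should clot, but expect diffuse fluorescence with few or no discernible fibres, and dark silhouettes where red cells exclude the dye. Those silhouettes could be mistaken for pores, and unstained controls would not reveal the failure.

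Instead, label the intact cyclic peptide at its N-terminus with an NHS ester, omitting TCEP, and confirm binding, or add a trace of fluorescent fibrinogen. As planned, the experiment will not give a valid comparison of fibre density or pore size.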